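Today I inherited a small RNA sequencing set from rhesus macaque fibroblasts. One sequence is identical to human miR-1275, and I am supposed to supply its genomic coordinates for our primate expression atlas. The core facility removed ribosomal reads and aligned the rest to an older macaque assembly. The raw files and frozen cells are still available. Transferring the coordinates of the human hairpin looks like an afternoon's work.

This sequence is only 17 nucleotides long. Chance matches number roughly 2G/4^L for genome size G and length L, or about 0.4 here, so a perfect hit proves little. Human miR-1275 is annotated on chromosome 6 but also matches a transcript from the ribosomal DNA spacer promoter. Older assemblies omit most of those repeats, and transferring coordinates would simply inherit the human assignment.

I'll search the mature sequence against a complete macaque assembly. Then I'll realign the raw files, with multimappers retained and the ribosomal filter off, to one full macaque ribosomal repeat, the other candidates and housekeeping controls. Strand-specific PRO-cap and PRO-seq reads extending into distinct flanks would show which candidates are transcribed.

That still wouldn't identify the supplier of the mature RNA. Labs disagree about its origin even in humans, where the annotated gene may supply it in some cells. To check in our fibroblasts, I'd delete the conventional locus, confirm the edit by sequencing and compare mature RNA with parental levels. Until then, the atlas gets candidate coordinates.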